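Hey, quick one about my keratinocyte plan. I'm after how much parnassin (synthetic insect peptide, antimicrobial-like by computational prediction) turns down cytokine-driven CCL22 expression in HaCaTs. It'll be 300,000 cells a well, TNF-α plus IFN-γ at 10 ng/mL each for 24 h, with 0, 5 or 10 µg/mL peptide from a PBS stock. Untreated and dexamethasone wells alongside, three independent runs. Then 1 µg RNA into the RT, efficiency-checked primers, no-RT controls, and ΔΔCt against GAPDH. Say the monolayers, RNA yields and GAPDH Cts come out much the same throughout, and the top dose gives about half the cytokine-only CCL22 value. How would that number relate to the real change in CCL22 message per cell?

The ΔΔCt value measures CCL22 message relative to GAPDH, so it represents a per-cell change provided GAPDH per cell holds steady. Similar Cts from a fixed 1 µg input show that GAPDH is a stable fraction of total RNA. Similar yields from similar monolayers show that total RNA per cell is also about constant. Together, these connect the ratio to cell number. For normalisation alone to produce the result, GAPDH per cell would have to double, which those observations argue against.

Toxicity deserves consideration because antimicrobial-like peptides can damage membranes, particularly in cytokine-stressed cells. However, losing cells does not itself lower a normalised ratio. The survivors would need to lose CCL22 preferentially, and injury sufficient to halve it would probably also show as rounding, detachment or reduced RNA yield. None appears here, and 10 µg/mL is only a few micromolar for a typical short peptide. Subtle stress remains possible, but it would concern why the message fell, without making the measurement wrong.

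The measured value should therefore track the real change closely. At 10 µg/mL, cells contain on average about half as much CCL22 mRNA at 24 hours as cytokine-only cells, corresponding to a ΔΔCt of about +1. This is a population average of steady-state message, so it could reflect either reduced transcription or faster decay.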